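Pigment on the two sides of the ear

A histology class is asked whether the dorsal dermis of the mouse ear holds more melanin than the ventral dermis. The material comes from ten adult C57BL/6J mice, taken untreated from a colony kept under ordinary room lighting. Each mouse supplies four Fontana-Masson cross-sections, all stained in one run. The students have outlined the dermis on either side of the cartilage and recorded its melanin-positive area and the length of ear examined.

The natural analysis is a paired comparison of the two faces. That comparison misleads when it is used to estimate the effect of repeated UVB on one face, because dermal melanin on the shaded face can drop below normal and inflate the apparent gain. Such experiments need unirradiated animals as the reference. These mice received no treatment, however, and the difference between faces is itself the quantity of interest. Pairing is appropriate, and no further group is needed.

Use the same threshold throughout. Divide each melanin-positive area by the length of ear examined, then average the four sections to obtain one dorsal and one ventral value per mouse. Subtract ventral from dorsal, and calculate the mean and standard deviation (SD) of the ten differences. If they are roughly normal, the 95% confidence interval is the mean ± 2.26 × SD/√10.

An interval wholly above zero supports the conclusion that the dorsal dermis holds more melanin per millimeter of ear in this colony.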